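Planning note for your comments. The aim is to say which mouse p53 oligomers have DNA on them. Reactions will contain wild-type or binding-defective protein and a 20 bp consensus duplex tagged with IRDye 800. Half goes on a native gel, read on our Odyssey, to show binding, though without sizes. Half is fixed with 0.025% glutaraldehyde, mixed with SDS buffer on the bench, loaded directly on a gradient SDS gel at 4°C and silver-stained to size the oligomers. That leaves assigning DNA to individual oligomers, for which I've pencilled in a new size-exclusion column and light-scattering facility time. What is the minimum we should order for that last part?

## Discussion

What is missing from the two gels? The native gel shows DNA without sizes. The SDS gel shows sizes, but silver does not tell me which bands contain DNA. Yet the fixed half contains the same IRDye 800 duplex. The dye still fluoresces after SDS electrophoresis, so the Odyssey can read that gel too.

Will the DNA stay with the protein? Glutaraldehyde links protein to duplex DNA poorly, so I would not count on a covalent bond. But it does tie p53 subunits together and brace their folds, which could hold a bound duplex in place. These samples are never boiled, and the gel runs cold. SDS does not itself melt the duplex. I think enough DNA has a good chance of staying on to be seen.

Would the probe spoil the sizing? It adds about 13 kDa, well under one p53 subunit. Monomers, dimers and tetramers should remain distinct, with free probe far ahead. Could fixation or the dye make DNA stick nonspecifically? The binding-defective protein already tests that.

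What could hide a real signal? Silver deposits and the staining chemistry can quench the dye, so the scan must come first. DNA could also be lost from some species in SDS. A fluorescent band specific to wild type would support binding, while a dark band would not prove that the oligomer never bound.

Would the column do better? Not necessarily, since dilution can shift the oligomer balance and release DNA.

I would order nothing for now. Scan the fixed-sample SDS gel in the 800 nm channel, then silver-stain that same gel and overlay the images. I expect this to identify the DNA-bearing oligomers, and one run will show whether retention is good enough.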